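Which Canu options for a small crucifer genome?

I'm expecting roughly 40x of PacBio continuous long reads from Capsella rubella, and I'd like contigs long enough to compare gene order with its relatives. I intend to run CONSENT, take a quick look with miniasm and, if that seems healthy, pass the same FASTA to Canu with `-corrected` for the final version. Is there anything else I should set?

Give Canu the raw reads and drop `-corrected`, so that it does its own correction. In the close relative Arabidopsis, at this depth, using CONSENT in place of that stage costs about a third of the assembly and shrinks NGA50 more than tenfold. I would plan Capsella accordingly. Your quick look wouldn't warn you, since miniasm copes with those reads far better than Canu does.

Miniasm is still worth running as a competitor, and it can win. Try it both after CONSENT and on raw reads with polishing afterwards, for example with Racon. Many correctors break up miniasm assemblies of Arabidopsis, though it isn't settled whether CONSENT is among them.

For every result, add up all the contigs, then just those over 50 kb, and set both sums beside your expected genome size. A big deficit after CONSENT means going back to raw reads before touching any settings. Normal sums only rule out a gross collapse, so finish by comparing contiguity and base accuracy across the three pipelines, and use the most contiguous accurate assembly for your gene-order work.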